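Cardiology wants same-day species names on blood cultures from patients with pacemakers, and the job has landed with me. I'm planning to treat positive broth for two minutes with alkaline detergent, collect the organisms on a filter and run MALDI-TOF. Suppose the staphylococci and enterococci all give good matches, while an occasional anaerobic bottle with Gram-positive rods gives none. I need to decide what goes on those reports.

A hasty report would call those rods an unusual organism missing from our database, when they could well be ordinary *Cutibacterium acnes*, which infects pacemakers. Alkaline lysis and filtration works for most species but leaves this one unidentified, even with formic acid. It often misses *Neisseria meningitidis* in seeded bottles as well. Colonies of both identify with the same database.

I could try a milder buffer, but that would help only if the buffer is what loses the cells, which is unsettled. Plating works whatever the cause. I'll therefore subculture untreated broth from every positive bottle at the outset, anaerobically too, with suspected meningococci handled in the biosafety cabinet.

Since results differ between labs, I'll compare direct and colony identification for both species in a few seeded bottles containing blood. I expect *C. acnes* to identify only from colonies, and I'll rely on plates for any species that behaves that way.

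The unmatched bottles will go out as "Gram-positive rods, identification to follow". I'll name them from the anaerobic plates, allowing more than 48 hours if growth is slow.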